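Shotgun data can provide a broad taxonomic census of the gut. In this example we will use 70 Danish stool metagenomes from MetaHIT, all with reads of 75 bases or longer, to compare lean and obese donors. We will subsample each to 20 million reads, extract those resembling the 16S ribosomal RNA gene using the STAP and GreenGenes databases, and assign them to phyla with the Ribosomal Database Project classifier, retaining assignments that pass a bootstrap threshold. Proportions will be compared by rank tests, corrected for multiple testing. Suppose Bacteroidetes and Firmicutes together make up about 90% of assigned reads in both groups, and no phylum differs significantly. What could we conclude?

I'll follow a 16S gene from stool to the final proportion. First its cell must break open, so tough Firmicutes and Actinobacteria may be left behind, while organisms with many gene copies count extra. That can shift absolute percentages considerably, but shared processing should shift lean and obese samples similarly.

Next the gene is fragmented and sequenced, and nearly everything around it is discarded. If roughly 0.1% of reads are 16S, I keep about 20,000 per donor. Even if only a quarter survive classification, counting error for a major phylum is under one percentage point, far below variation between people. Only rare phyla suffer.

Then the fragment must be recognized and assigned. A 75-base read from a conserved stretch may fail the bootstrap threshold and vanish from my denominator, and losses can differ among phyla. Could that erase a real difference? It would require substantially different losses between groups, or an abundant lineage that escapes assignment. The dominant gut phyla are well represented in these databases, and phylum is an undemanding rank, so I think that unlikely. The 90% total is plausible, although it doesn't validate the balance between the two.

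I would conclude that these Danish donors are dominated by Bacteroidetes and Firmicutes, with no detectable phylum-level association with obesity. Assuming similar group sizes and a between-person standard deviation around 15 points, the uncertainty on a major-phylum difference is roughly ±7 points. That argues against a large shift, while leaving modest shifts and species-level or functional differences open.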